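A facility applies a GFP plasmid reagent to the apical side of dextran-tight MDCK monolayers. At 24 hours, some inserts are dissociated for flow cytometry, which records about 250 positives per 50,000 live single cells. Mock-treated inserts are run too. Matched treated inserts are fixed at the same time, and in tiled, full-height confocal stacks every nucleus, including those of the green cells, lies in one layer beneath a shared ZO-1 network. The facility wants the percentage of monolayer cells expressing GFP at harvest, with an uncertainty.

Begin with what the cytometer receives. Dissociation pools everything on the insert, so the measured positive fraction is a weighted average:

q = (1 − w)a + wb.

Here a is the positive fraction within the monolayer, w is the share of cells lying on top, and b is their positive fraction. When positives are rare and a culture carries unpolarized cells on its surface, wb can dominate, however tight the barrier is.

In these cultures, the stacks place all the cells, including the green ones, within the sheet. Thus w is effectively zero and q = a. The ordinary flow percentage is the quantity requested, and no further scoring by position is needed.

The uncertainty follows from sampling. Among n recorded cells, the positive count k is approximately binomial. When positives are rare, its variance is close to its mean, so its standard deviation is about √k. The estimate is therefore 100k/n percent, with an approximate 95% counting interval of ±200√k/n percentage points.

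This leads to the usual procedure.

1. Gate on intact, live, single cells, using identical gates for all samples.
2. Set the GFP boundary with the mock-treated cells. This step deserves the most care, because a background of even 0.1% would be a fifth of the signal. Subtract any remaining background percentage.
3. Calculate the percentage for each insert. With negligible background, 100 × 250/50,000 gives 0.50%.
4. Calculate the counting interval. Since √250 is about 16, it is roughly ±0.06 percentage points, or 0.44% to 0.56%.
5. Average the inserts within each experiment, then give the mean and spread across independent experiments. The counting interval describes one sample and does not include variation between cultures.

Provided the mock background is negligible, the facility can report that about 0.5% of live monolayer cells expressed GFP at 24 hours.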